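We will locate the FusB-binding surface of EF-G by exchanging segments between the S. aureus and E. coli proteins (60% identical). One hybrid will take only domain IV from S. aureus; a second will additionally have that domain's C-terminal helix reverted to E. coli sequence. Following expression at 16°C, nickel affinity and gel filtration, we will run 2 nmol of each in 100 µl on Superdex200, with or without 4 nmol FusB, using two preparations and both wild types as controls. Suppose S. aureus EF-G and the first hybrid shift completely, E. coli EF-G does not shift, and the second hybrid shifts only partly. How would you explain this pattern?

Your samples start at 20 µM EF-G and 40 µM FusB, so FusB will not run out unless more than half is inactive, which the complete shifts exclude. On a typical 24 ml column, dilution is roughly tenfold, and the run takes about half an hour while free FusB is left behind. A complex with a dissociation constant well below 1 µM can survive through slow release and rebinding, whereas one around the micromolar range will partly separate. A moderate loss of affinity can therefore give a partial shift.

The alternative worth weighing is that some of the second hybrid is misfolded and cannot bind. This would need a substantial fraction, roughly a quarter or more, to remain soluble, survive gel filtration and elute like normal EF-G in both preparations. Expression at 16°C and size purification work against that. The swap also restores a homologous helix beside its native E. coli domain V, in a protein that already tolerates exchange of the whole domain. A large inactive fraction is unlikely, provided the hybrid alone gives the usual symmetrical peak, although a small local change in helix packing remains possible.

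Peak shape offers some help, since dissociation tends to give an intermediate or trailing peak, while an inactive fraction stays at the free position. However, roughly 77 and 102 kDa species will overlap, so the distribution of FusB across the fractions will be more informative than absorbance alone.

I would conclude that S. aureus domain IV carries the main determinants of FusB specificity and is sufficient to confer binding on E. coli EF-G. Its C-terminal helix contributes, probably as part of the binding surface or by positioning it, while other domain IV residues support the weaker remaining interaction. This does not exclude contacts with conserved residues in other domains. Substituting the exposed helix residues that differ between the species would refine the map.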